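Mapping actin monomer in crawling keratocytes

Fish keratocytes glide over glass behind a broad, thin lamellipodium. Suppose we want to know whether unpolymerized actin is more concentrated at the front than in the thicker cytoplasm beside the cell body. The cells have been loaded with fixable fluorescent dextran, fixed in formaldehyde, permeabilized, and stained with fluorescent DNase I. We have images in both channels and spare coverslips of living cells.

Most people begin by dividing DNase I by dextran. This ratio, R, corrects for thickness, but it counts probe bound to mitochondria and filament pointed ends as monomer. To measure that contribution, wash the monomer out of sister cells before fixing them.

Extract living keratocytes for 3–5 minutes with 1% Triton X-100 in osmotically matched buffer containing 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and 10 µM each of phalloidin and taxol. Wash once and fix. Stain these alongside fixed-first cells with 5 µg/mL DNase I, image identically, and subtract background. Exclude nuclei, whose DNA binds the probe.

For each region, calculate f = mean extracted DNase I signal/mean fixed-first DNase I signal. Leave out dextran, which extraction removes. Report f beside R(front)/R(rear).

A larger f at the rear means that front enrichment is probably understated, whereas a larger f at the front means that it could be spurious. Limited evidence from growth cones favors the first pattern, but keratocytes need their own measurement.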